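How often do I divide by something I've never tested? I've been reading that a plain fluorescent tag can kill cells with poor protein quality control, probably through expression stress. Use it as the denominator for a test protein's toxicity, and those cells look deceptively robust.

Then there's the control DNA strand for an immune receptor blocker. It can stimulate cells at one dose and inhibit them at a higher one, where it makes the blocker seem less effective. In each case, a control that mimics the treatment conceals part of its effect.

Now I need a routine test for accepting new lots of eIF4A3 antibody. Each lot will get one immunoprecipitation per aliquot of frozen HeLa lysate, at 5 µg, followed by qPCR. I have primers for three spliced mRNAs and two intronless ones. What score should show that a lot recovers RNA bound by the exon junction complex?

Spliced over intronless is tempting, but that puts the intronless RNAs where the tag and the strand were. Both eIF4A3 and Casc3 crosslink to that class. A better lot could raise both recoveries, leaving the ratio flat, and I might reject good antibody.

I'll define background with 5 µg of matched IgG on the same lysate. The score will be specific percent input over IgG percent input for each amplicon, with both recorded. If IgG is unquantifiable, I'll substitute the quantification limit and report a lower bound. Since experience with intronless RNAs differs among labs, mine remain test transcripts until they prove both close to IgG and insensitive to eIF4A3 depletion.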